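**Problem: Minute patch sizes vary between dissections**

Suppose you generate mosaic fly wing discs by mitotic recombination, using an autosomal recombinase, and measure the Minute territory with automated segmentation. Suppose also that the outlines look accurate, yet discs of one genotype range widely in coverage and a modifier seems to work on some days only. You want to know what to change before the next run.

**Check first:** Find out whether males and females are being averaged together. Minute territory fills less of the pouch in males, presumably reflecting slower growth relative to adjacent wild-type cells. The gap occurs with mitotic recombination and with autosomal FLP, so your design is exposed to it. A changing sex ratio can make a modifier appear and disappear, however accurate the outlines are.

**Test:** Induce control and modifier larvae together. For each genotype, pick around 15 males and 15 females out of the same vial and process them in labelled tubes. Calculate Minute area over pouch area, plot it by sex, and compare modifier with control among males and among females.

**Also check:** Coverage moves from batch to batch even in one sex, so every run needs its own controls of that sex. Add a cleaved Dcp-1 stain and score dying Minute cells within two cell diameters of the boundary, since area alone can miss protection from death.

**Action:** If the sexes separate, try a single-sex run before altering the segmentation, and accept the modifier's effect on coverage only if it holds there.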